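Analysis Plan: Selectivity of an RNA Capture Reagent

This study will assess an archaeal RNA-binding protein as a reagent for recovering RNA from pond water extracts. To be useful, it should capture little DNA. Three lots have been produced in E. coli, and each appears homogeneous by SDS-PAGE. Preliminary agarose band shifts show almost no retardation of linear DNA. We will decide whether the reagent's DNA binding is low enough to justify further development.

The primary comparison will be DNA shifting before and after RNA removal. RNA retained from the production host could suppress DNA binding and make an unselective reagent look selective. Whether this affects our protein is unknown, and merely detecting RNA would not settle it.

Each lot will be examined on stained agarose after incubation with buffer, DNase I or RNases A and T1. Fresh aliquots will then receive either buffer or the smallest RNase dose that eliminates RNA, and will be titrated in parallel against a constant amount of probe.

A negative result will be admissible only if treated protein remains soluble, shows no RNA band, and has an A260/280 of roughly 0.5–0.7 after digestion products are cleared. Failing lots will undergo anion exchange, or on-column 4–8 M urea washing with refolding, and be rechecked.

Binding will be scored when free probe declines with protein dose, the new band is missing from both probe-free controls, and matching amounts of RNase alone leave DNA unshifted. The development decision will rest on the RNA-free material.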